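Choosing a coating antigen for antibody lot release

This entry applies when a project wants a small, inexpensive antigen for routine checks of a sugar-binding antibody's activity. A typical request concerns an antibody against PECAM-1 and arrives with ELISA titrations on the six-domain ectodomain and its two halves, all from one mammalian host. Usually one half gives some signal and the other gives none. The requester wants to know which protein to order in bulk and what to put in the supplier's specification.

Locate the binding site before ordering. Simply trimming the reactive half can produce a release assay that measures an incidental interaction. Steps 1 and 6 most affect the purchase.

1. Assay every individual domain alongside both halves and the ectodomain, using catalogue proteins first. Include domains from the negative half, because one may bind strongly even though the host is identical. Evidence for this is sparse, so the plate must decide.

2. Add controls for each domain, preferably two recognizing different epitopes, since each validates only its own. Use the project antibody in its native isotype, because switching can cost binding.

3. Run untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen together. Signal that tolerates denaturation but drops on digestion implicates glycans. Incomplete digestion can leave some behind.

4. Compare material from ordinary and GnTI-deficient cells, confirming the latter's smaller mass. A drop means the supplier's host must make processed glycans, even if the antibody binds free mannose.

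5. Mutate each N-linked site in every reactive domain individually, including complex-type sites. Calculate mutant titration area divided by wild-type titration area. Values clearly below one suggest contacts, and values above one may indicate lost shielding. Verify the candidates' glycan class with site-specific mass spectrometry data.

6. Rebuild candidate mutations singly and together in the ectodomain, and test a deletion of the region. Unaltered binding leaves the fragment unvalidated, because its glycan may be incidental or replaceable. Record it only as a binding domain with a probable contact.

7. Order a small antigen only after confirmation, specifying its boundaries, host and required glycans. Otherwise use the intact ectodomain, since some epitopes are absent from every fragment. Describe the assay as measuring recombinant-protein binding, because it does not establish biological activity and glycans on cells may differ.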